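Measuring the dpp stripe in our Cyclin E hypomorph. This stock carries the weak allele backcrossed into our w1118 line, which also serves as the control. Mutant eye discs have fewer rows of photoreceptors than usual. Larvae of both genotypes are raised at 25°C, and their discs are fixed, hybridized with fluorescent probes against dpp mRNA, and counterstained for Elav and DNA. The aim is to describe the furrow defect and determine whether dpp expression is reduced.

A quick total of fluorescence across each disc could mistake a smaller eye field for weaker expression, so measure stripe intensity and tissue size separately.

The ordinary comparison of mutant and control is sound here. It becomes unsafe when the stripe is visualized with an inherited reporter such as dpp-lacZ, which may worsen a weakened disc without affecting a healthy one. That design calls for both genotypes with and without the reporter. These probes detect endogenous RNA in tissue that is already fixed, so there is no reporter chromosome to test and no extra cross to make.

1. Collect stage-matched larvae from uncrowded vials, because furrow position changes with age.
2. Process both genotypes in the same batch and include a sample without probe. This limits staining variation and shows the background.
3. Image at fixed settings below saturation, then code the filenames so that expectations cannot guide scoring.
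4. Record furrow presence, eye field area, and Elav-positive area divided by field area. The ratio helps distinguish poor differentiation from poor growth.
5. Classify the defect as seen. Posterior medial photoreceptors show that the furrow initiated, while trailing edges suggest poor reinitiation at the lateral margins.
6. Measure stripe width and background-subtracted mean intensity, since a narrow stripe and a faint stripe are different findings.
7. Compare the genotypes across independent collections, counting each larva once because its two discs are not independent. Report the difference and its uncertainty.
8. Describe the result as dpp expression. To make a claim about pathway activity, stain additional discs for phospho-Mad, because RNA does not show how cells respond.
9. Before assigning a cause, check whether size and mitotic counts track severity, test cell death with P35, and confirm the phenotype by rescue. A cell-cycle mutation need not impair differentiation through growth alone.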